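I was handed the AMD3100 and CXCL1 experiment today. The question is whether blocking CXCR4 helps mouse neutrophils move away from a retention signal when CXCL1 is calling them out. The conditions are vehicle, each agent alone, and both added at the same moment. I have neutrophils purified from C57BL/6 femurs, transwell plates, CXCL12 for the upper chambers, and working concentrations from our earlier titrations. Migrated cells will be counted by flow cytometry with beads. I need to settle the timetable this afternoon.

Mobilization counts from a living mouse depend on the animal tolerating the treatment, and two separately tolerated doses can be lethal together. That is the concern with simultaneous AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg, and the reason to inject AMD3100 20 minutes ahead.

My cells, though, are already out of the femurs, and both agents go into plates. No animal is dosed, so that hazard is absent and I will keep the simultaneous addition.

I will load equal cell numbers with CXCL12 above, adding AMD3100 to the upper chamber and CXCL1 to the lower as each condition requires. Vehicle and incubation time will match across wells. Then I will divide the bead-corrected count in each lower chamber by the input count, check viability, and compare the pair with each agent alone.

Should this ever move into live mice, I would stagger the injections and check tolerance in a small, closely watched pilot, since the evidence for deaths is scant and labs disagree. Today's timetable can stand.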